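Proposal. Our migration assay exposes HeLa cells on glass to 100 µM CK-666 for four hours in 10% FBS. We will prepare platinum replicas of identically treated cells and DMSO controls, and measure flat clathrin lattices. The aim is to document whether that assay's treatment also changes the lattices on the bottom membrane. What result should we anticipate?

Review. Inhibitor experiments make me ask whether reduced activity is being mistaken for none, because the remainder can make a target seem unnecessary. In 2–10% serum, plenty of branched actin survives CK-666, so this design would understate how much lattices depend on Arp2/3.

That error requires a claim about Arp2/3's full role, though, and you ask only what your assay's treatment does. Whatever branching survives in the replicas also survives in the assay, so even an unchanged result answers your question.

Flat lattices may well increase modestly, as they can with partial inhibition. Keep the 10% FBS, dose and timing as proposed, compare with DMSO, and report the difference as the effect of this treatment.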